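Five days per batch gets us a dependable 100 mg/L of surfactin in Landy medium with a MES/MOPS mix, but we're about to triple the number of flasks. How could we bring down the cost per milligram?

I'd try dropping the MES before tripling the flasks. The buffers are probably your biggest ingredient cost, and MES can cut B. subtilis surfactin production severalfold. That may not hold for your strain or blend, so compare your current medium in duplicate with 100 mM MOPS alone (20.9 g/L free acid) at the same starting pH.

Alongside that, try half-strength MOPS and 50 to 100 mM potassium phosphate at pH 7.0, sterilised separately. Phosphate is far cheaper, but can change the yield and precipitate trace metals. Keep the pH above about 6.3, because surfactin starts dropping out of solution below 6.

Assay these flasks daily before shortening the run, since much of the surfactin can appear after 48 hours. If yours has plateaued by day three, the same shaker gives you about two thirds more batches.

For titre, also try manganese sulfate at 0.01 to 0.1 mM and iron sulfate at around 0.1 mM, since standard Landy contains very little iron. Watch for acidification with extra iron, and keep flasks 10 to 20% full at 200 to 250 rpm. If you remain near 100 mg/L and aren't tied to this strain, a better producer is the biggest saving, as good ones reach 1 g/L or more.

Food-grade glucose and monosodium glutamate are usually adequate. For cheap recovery, acidify the supernatant to pH 2, chill it overnight and extract only the pellet with methanol. Judge each change by cost per milligram recovered, including your time.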